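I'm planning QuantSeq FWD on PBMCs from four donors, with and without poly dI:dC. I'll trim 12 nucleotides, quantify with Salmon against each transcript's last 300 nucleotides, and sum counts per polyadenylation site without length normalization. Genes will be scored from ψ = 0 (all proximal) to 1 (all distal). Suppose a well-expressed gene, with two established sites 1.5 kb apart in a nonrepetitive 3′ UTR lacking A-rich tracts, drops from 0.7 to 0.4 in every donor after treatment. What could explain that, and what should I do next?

Let's draw the UTR with its two sites 1.5 kb apart and mark a 300-nucleotide window upstream of each. QuantSeq gives us roughly one fragment per transcript, near the poly(A) tail, so counting without length normalization is appropriate. Our distal share has fallen from 70% to 40%, a 3.5-fold fall in the distal-to-proximal ratio.

Could Salmon be putting reads in the wrong window without full alignment? It would need to move about 30% of this gene's reads, in a treatment-dependent way, in every donor. Our windows are 1.2 kb apart and nonrepetitive, so there is essentially no shared sequence to confuse them. Internal priming is also a poor explanation, because we have no A-rich tracts. We can take the shift as real.

Now, what changed biologically? The cells could be cleaving more often at the proximal site, or they could be destroying the long isoform faster. Either could produce a change this large, and ψ alone cannot separate them.

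We also have a mixture of cells. If treatment kills one subset, or induces this gene in monocytes that already favor the short form, ψ could fall without any cell switching sites. Cell loss alone would have to be substantial, but strong induction in one subset is plausible, particularly if the gene's total expression changes.

Our reading is that treatment increases the relative abundance of the short 3′ UTR isoform, with increased proximal site use as the working explanation. Next we should inspect each site's library-normalized counts to see whether short rose, long fell, or both. We then confirm with RT-qPCR for the shared region and the distal extension, supported by 3′ RACE. Repeating that in sorted cells addresses the mixture, and measuring both isoforms in newly made, 4-thiouridine-labeled RNA helps distinguish processing from decay.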